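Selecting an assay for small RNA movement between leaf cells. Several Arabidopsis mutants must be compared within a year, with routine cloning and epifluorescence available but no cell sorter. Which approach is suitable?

I'd use a bleaching reporter in which the epidermal ATML1 promoter drives an artificial miRNA against SULFUR (ATML1:amiR-SUL). The epidermis has little chlorophyll, so bleaching requires movement into the mesophyll through secondary plasmodesmata. The usual companion-cell version, SUC2:amiR-SUL, gives yellow halos around veins, but these partly reflect phloem delivery and primary plasmodesmata, which can mask a cell-to-cell defect. Defects can be specific to one interface, and ATML1 is less widely tested, so use both if you can. Request established lines and cross them into every mutant, so that all carry the same insertions. Doubly homozygous F3s take about six to eight months, leaving time for repeats.

Compare about 20 plants per genotype with wild-type siblings from the same cross, in three independent sowings. Randomise positions under even light, around 120 to 150 micromoles per square metre per second, because bleaching depends on growth conditions. Scan at three to four weeks, and measure percentage chlorotic rosette area blind, plus halo width on the same leaf for SUC2.

Less bleaching can also mean less miRNA or weaker silencing. Check miRNA levels by northern blot or stem-loop RT-qPCR, and test promising mutants with a broadly expressed version of the amiRNA, which should still bleach them if only movement is affected. Lower levels don't exclude a movement defect, so check whether the ratio of amiRNA in receiving to producing tissue also falls.

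The alternatives suit particular cases:

- A GFP sensor gives cellular resolution and works better for pale mutants. Combine ubiquitous nuclear GFP with a tissue-specific amiRNA against it and count the dark cells, though out-of-focus light limits epifluorescence in thick leaves.
- The SUC2-driven SUL hairpin is the better choice if your interest is siRNAs, whose genetic requirements differ.
- Meselect, which separates veins from epidermis using tape and enzyme digestion, lets you measure the RNA in recipient tissue without a sorter. Use it on your best one or two mutants, with tissue markers to check purity.

Check your mutant alleles before crossing. SALK and GABI insertions carry 35S sequences that can silence other 35S-containing transgenes, so use point mutations or CRISPR alleles where possible. Also check that none is tightly linked to the reporter, or you will need many more F2s.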